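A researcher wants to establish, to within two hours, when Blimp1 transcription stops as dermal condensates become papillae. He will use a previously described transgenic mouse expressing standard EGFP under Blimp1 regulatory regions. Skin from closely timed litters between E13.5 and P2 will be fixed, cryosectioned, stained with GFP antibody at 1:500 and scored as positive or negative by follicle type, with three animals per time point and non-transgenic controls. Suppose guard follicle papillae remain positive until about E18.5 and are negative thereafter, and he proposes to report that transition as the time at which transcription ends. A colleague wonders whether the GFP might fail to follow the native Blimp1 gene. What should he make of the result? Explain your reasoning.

Your colleague's concern is reasonable, because a transgene can lack regulatory elements or be influenced by its insertion site. For a previously described line labelling the expected structures, though, gross misexpression is not the likeliest problem, and comparison with native Blimp1 on a few sections would check it. Even a transgene that switched off at exactly the right moment would leave a larger difficulty.

He wants to time transcription, but he is detecting accumulated protein. Standard EGFP has a half-life of roughly a day, and papilla cells divide little, so there is not much dilution to help clear it. After transcription stops, the remaining message is translated for a while, and the protein then has to decay below the threshold of a sensitive antibody stain. If it starts at four to eight times that threshold, the cells would stay positive for roughly two to three days. The lag would need to be under two hours to meet his aim.

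Nor does the delay cancel between ages or follicle types. It depends on how much GFP had accumulated, how fast the cells clear it and how sensitive the staining is, so he cannot subtract a fixed interval. Non-transgenic controls establish background but say nothing about decay. Closer sampling would only locate the loss of staining more precisely, and ordinary timed matings and variation within litters already introduce several hours of uncertainty in developmental age.

He should report E18.5 as the approximate time when GFP becomes undetectable in guard papillae. Transcription probably ended considerably earlier, plausibly by a day or more. To locate the shutoff, he should use single-molecule in situ hybridization with intronic probes for native Blimp1 (Prdm1), sampling earlier ages and relating the signal to follicle stage. That also addresses transgene fidelity, although the result will probably still be a window wider than two hours.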